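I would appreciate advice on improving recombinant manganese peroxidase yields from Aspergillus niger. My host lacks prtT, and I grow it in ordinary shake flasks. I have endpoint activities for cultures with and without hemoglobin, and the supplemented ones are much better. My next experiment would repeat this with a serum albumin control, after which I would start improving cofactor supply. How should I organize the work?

An activity gain from hemoglobin can come from its protein as well as its heme, and the protein effect can be large enough to explain everything. Even in a ΔprtT host, soy or skim milk can equal hemoglobin while hemin has no effect. Albumin delivers only a fraction of that benefit, so your proposed control could make a strain with enough heme look short of it.

First, add cultures containing 5 g/L soy protein or 7.5 g/L skim milk. This is the change that matters most. Use 50 g/L stocks autoclaved for 15 minutes, because filtered soy tends to work less well. Hemoglobin needs filtering, as autoclaving weakens its effect.

Second, run unsupplemented, hemoglobin, hemin-only and protein-plus-hemin flasks in the same batch. Supply 5 g/L casamino acids throughout so that all have amino acids available.

Third, vary the doses and replace your endpoint with daily samples for four days, since unsupplemented activity can peak early.

Fourth, use blank-corrected values, matched for day and protein dose, to find (heme-free protein − unsupplemented)/(hemoglobin − unsupplemented). A result around one or greater shows that you need no added heme. Keep the cofactor project only if hemin helps in either of its arms.

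Fifth, adjust conditions around 25 °C, initial pH 4.5 and 200 rpm. Warmer, less acidic or harder-shaken cultures can lose half their activity or more.

Finally, if protein works, keep adding it and turn to proteolysis and secretion, for example by disrupting vsm1. Protection from leftover proteases remains a hypothesis. You can examine it by tracking the enzyme in cell-free spent medium with and without protein or protease inhibitors.

Hemin does help in some laboratories, so check all this in your own strain, using a fresh hemin solution. Remember too that soy and milk make the medium undefined and purification harder.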